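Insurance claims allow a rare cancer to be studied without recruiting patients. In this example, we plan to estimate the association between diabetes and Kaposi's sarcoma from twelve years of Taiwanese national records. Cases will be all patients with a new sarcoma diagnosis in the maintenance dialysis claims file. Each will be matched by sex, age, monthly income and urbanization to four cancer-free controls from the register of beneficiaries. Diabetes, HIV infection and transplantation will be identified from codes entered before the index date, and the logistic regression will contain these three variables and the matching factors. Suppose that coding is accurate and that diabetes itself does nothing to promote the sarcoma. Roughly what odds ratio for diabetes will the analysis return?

Every case comes from the dialysis file, whereas the controls come from all beneficiaries. Because diabetes is a leading cause of kidney failure, roughly half of Taiwanese dialysis patients have it, against perhaps 15 to 20% of similarly aged people. The analysis will therefore return an odds ratio of very roughly 4 to 6, even though diabetes does nothing to the sarcoma. Omitting hypertension or liver disease is minor beside this selection on end-stage renal disease. Adding renal disease to the model would not rescue it, since almost no controls would be on dialysis. Controls should be drawn from the same dialysis file, which should bring the estimate to about 1.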